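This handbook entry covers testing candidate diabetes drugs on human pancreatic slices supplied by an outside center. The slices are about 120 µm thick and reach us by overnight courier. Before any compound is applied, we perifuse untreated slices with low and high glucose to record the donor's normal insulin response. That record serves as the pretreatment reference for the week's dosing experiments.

1. Unpack slices into coated, gas-permeable dishes, because submerged transwells can starve their cores of oxygen.
2. Culture at 30 °C for about 24 hours from arrival, feeding every 8–12 hours. Slicing, and probably transport, temporarily dampens glucose responses, and rinsing seems insufficient. Against an arrival-day reference, ordinary recovery could resemble drug benefit.
3. Only then wash and perifuse, dividing each fraction's insulin by the basal mean to obtain the reference curve.
4. Initially, test spare slices on delivery too, since recovery after transport is only inferred.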